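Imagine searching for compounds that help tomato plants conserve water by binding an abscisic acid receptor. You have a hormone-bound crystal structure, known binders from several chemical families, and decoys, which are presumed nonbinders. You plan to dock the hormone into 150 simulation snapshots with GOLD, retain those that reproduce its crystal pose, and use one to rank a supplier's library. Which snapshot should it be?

**1. Does reproducing the hormone's pose show that a snapshot will find binders?**

No. Placing one ligand and ranking many compounds are different tasks. In β2-adrenergic and adenosine A2A receptors refined around a ligand and screened with the program ICM, some models with crystal-like poses perform below the starting crystal, and some with different poses perform above it. That finding has not been established for tomato snapshots in GOLD. If it carries over, your rule could remove the best snapshot, so test the rule before applying it.

**2. How do you set up the test?**

Begin by finding well-scoring candidates with varied contacts.

- Give every complex a docking score and a protein-quality score. Normalize them so that they run in the same direction, weight them equally and keep the top 25.
- Record each complex's hydrophobic, aromatic, ionic and hydrogen-bond contacts by residue.
- Calculate pairwise Jaccard distances as 1 − (shared contacts / contacts in either complex), and cluster with a cutoff of about 0.6.
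- Make each cluster's top scorer its representative, even in clusters of one.

Now take the crystal, a few snapshots that pass your pose rule, and equally many representatives that fail it. Dock every binder and decoy three times into each, keeping the best score.

**3. How do the results decide the choice?**

Split both binders and decoys in half. Use the first half to pick the best passing and best failing snapshot. Compare these with the crystal on the second half, so that a lucky pick gets no credit from the compounds that selected it. Examine binder recovery overall, and by family in the top 1%, 5% and 10%. Estimate noise by repeatedly resampling the compounds with replacement and recalculating the differences.

If the crystal wins, rank the library with it. Otherwise, keep the rule if the passing snapshot wins or ties. If the failing snapshot wins beyond noise, drop the rule and try the cluster representatives first.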